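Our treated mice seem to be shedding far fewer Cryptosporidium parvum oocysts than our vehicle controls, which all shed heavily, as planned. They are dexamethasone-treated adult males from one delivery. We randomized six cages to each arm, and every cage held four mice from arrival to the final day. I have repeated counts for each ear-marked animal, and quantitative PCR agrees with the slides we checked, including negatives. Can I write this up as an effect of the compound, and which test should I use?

Most people would begin with a two-sample comparison of log counts, using the cage as the unit, and that is right here.

Low shedding can mislead when immunosuppressed mice have lived alone, because isolation can itself weaken the infection. It may leave controls with little to reduce, or imitate efficacy if only treated animals were separated. Your mice stayed in fours in both arms and your controls shed well, so that explanation does not apply.

Calculate each mouse's average count over the sampling period, leaving in those with no detectable oocysts. Convert it to log10(average + 1), then average the four values in each cage. Compare the six treated cages with the six vehicle cages using Welch's t test. Raise ten to the power of the difference and its confidence limits to obtain an approximate treated-to-control ratio.

If that interval lies below one, report that the compound reduced shedding in this model. State the group size, cage randomization and PCR verification in your methods. You need no additional housing experiment.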